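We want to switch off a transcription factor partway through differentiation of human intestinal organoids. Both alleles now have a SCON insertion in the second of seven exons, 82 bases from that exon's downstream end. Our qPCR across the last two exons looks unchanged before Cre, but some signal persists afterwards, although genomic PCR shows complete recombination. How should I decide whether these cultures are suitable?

Find out whether the RNA still contains those 82 bases. The inserted donor remains after Cre and can connect directly to exon 3, cutting them out. At loci prone to this, essentially every remaining message lacks them, and some may lack them before Cre. Your present primers amplify either form.

Design an assay that crosses from the 82-base segment into exon 3. Run it and your existing assay on unedited, unrecombined and recombined organoids, converting each to percent of unedited with 100 × 2^(−ΔΔCt). If the new assay reads lower before Cre, your starting cultures may be partly impaired, so carry both unedited and Cre-negative controls through differentiation. If only its signal vanishes after Cre, skipping is likely. Verify that by sequencing all RT-PCR products from exon 1 to exons 3 and 4.

Your site is well chosen if the frameshift from losing 82 bases creates an early stop. Residual RNA could then accompany a true null, though you should blot for protein.

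Reports in human cells conflict, and how commonly skipping occurs is unsettled, so check your own clones.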